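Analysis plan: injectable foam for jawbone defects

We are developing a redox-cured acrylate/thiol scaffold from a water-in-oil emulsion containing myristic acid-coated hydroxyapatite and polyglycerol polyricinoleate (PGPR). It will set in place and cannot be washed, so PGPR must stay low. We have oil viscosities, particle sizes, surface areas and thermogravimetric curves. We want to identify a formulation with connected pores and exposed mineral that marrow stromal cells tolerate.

The main factor to control is when PGPR enters. We will add it just before the last water portion. Premixing it with particles can prevent a stable emulsion, probably by altering their wettability, while adding a low dose after all the water can leave pores closed. Intermediate addition is thought to let particles anchor first and still give PGPR fresh interface.

1. We will use an oil phase of about 6–7 cP and sieved particles near 50 nm. Coating coverage will be calculated as fractional mass loss at 200–600 °C divided by the product of the acid's molar mass and the specific surface area. We will accept 17–38 µmol/m².
2. Initiator and 8.5 wt% particles will be dispersed in surfactant-free monomers by centrifugal mixing at 2,500 rpm for 2.5 minutes.
3. PGPR, at 2.5 wt% of monomer, will be diluted with an equal mass of thiol reserved from the recipe.
4. Aqueous calcium chloride (1% w/v), making up about 68% of total volume, will be divided into three portions.
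5. The first two will each be shaken in by hand in 25-second bursts, because centrifugal mixing may fail to emulsify this system.
6. We will add the diluted PGPR, then the third portion, shake until uniform, and cure.

The primary outcome will be windows between pores in electron micrographs of fractured foam, since stable emulsions can cure closed. Alizarin red will reveal surface mineral. Cell attachment and viability will be measured on unextracted foam.

We will vary each stabilizer separately and select the most open foam that cells tolerate. Extra PGPR should open but shrink pores and slightly lower viability. Fewer particles should improve openness at some cost to attachment.

The timing evidence is qualitative, other labs' results are mixed, and cell infiltration is unproven. We will therefore compare early, intermediate and final addition at equal dose before fixing the protocol.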